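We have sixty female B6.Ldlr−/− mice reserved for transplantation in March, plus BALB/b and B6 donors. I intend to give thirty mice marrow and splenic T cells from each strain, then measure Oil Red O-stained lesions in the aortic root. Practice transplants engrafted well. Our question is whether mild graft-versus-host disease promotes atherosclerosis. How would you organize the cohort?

Split the BALB/b recipients so that fifteen receive marrow plus T cells and fifteen receive marrow alone. This is your primary comparison. Plaque macrophages come from the donor, and BALB resistance can apparently override alloreactivity. Your original arms could thus show less plaque with BALB/b grafts even though their T cells aggravate disease.

Divide the B6 arm likewise, using it only to ask whether T cells matter without a mismatch. For each donor, calculate D as mean plaque area with T cells minus mean area without them. Expect a positive D for BALB/b and roughly zero for B6, and test the donor-by-T-cell interaction.

After 9 Gy, inject five million marrow cells, adding five million T cells as allocated. Feed western diet for eight weeks from day ten. Examine whole-aorta plaque and aortic T cells as well as roots. Measure total and VLDL cholesterol, since a rise could explain extra plaque.

Other groups have had mixed results, so use a pilot to check the effect, group sizes, and comparability of weight and survival.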